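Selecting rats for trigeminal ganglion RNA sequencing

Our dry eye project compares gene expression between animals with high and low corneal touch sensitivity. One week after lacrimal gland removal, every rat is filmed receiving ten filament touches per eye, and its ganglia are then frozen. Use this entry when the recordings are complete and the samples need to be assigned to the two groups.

1. Mark when the tip lands and lifts, because contact time varies.
2. Tally blinks starting during contact separately from those starting immediately afterward. At this stage, eyes that respond weakly to pressure may blink often on release.
3. Rank rats by 100 × touches with a pressure blink / valid touches. Counting every blink could put weak responders in the high-sensitivity group and confound the expression comparison.
4. Record release-only and combined percentages too. Evidence for this effect is sparse, so check whether pooling would change your assignments.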